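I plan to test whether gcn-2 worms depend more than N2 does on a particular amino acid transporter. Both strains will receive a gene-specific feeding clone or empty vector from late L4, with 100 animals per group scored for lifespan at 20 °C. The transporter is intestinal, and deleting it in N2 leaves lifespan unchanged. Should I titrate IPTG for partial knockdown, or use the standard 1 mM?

Whenever RNAi is used to expose a mutant's weakness, it is sensible to ask whether it could overwhelm the reference strain too. That happens with an essential target such as arginyl-tRNA synthetase. Strong induction sends both genotypes to the same early death, probably because no protective response can make good so large a loss.

For that to occur, losing the target has to harm wild type severely. Your N2 worms live normally with the transporter deleted, and specific silencing cannot remove more than a deletion does. They will remain a healthy reference however well the RNAi works.

Use 1 mM, which gives any dependence in the mutant a good chance to show. Induce the empty vector identically, and compare the fraction of lifespan lost by each strain.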